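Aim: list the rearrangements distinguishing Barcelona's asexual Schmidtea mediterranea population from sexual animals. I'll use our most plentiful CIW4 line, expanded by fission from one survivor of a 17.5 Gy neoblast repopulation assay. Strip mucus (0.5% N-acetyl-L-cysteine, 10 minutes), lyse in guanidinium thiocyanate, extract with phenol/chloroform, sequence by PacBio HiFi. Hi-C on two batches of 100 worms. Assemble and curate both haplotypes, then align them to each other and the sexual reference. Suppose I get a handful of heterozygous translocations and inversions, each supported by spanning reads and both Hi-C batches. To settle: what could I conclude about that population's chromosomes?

Spanning reads and Hi-C persuade me that the rearrangements are real in this line, so my question is when they arose. Ordinary culture could fix an occasional change, but this line's history is far more worrying. A 17.5 Gy dose causes roughly several hundred double-strand breaks per cell and leaves very few neoblasts, sometimes one, to repopulate the animal. Balanced translocations and inversions are just the misrepair products that dividing survivors can retain, and one or several per surviving clone is plausible.

Repopulation and fission would then spread them through the line as heterozygous changes. Both Hi-C batches descend from that survivor, so they would agree whether a junction was ancestral or radiation-induced. Alignment to the sexual reference can't distinguish those origins either.

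I could therefore conclude only that this irradiated subline carries these rearrangements. Some are probably native, since the asexual biotype has a known heterozygous translocation, but the list may well mix those with induced ones. I'd sequence never-irradiated CIW4 instead, or at least test every junction by PCR in that stock. Before attributing any to Barcelona's population, I'd also confirm its presence in independently collected asexual animals and its absence from sexual ones.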